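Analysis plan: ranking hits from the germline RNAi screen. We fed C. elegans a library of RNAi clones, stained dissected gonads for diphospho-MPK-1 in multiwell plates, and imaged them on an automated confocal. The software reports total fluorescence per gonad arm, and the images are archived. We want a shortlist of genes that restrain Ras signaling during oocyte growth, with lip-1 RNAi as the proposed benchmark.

We will resegment images into early pachytene, midpachytene, loop and proximal oocytes, because Ras-driven small oocytes are linked to premature activation in early pachytene. Total brightness could rank genes backward: losing rskn-1 brightens the loop, yet counteracts activated Ras and worsens weak mpk-1.

Hits will be retested in activated let-60 and weak mpk-1 animals at 20 and 25 °C. Only knockdowns that aggravate the former's small oocytes and relieve the latter's large ones make the shortlist. Since laboratories dispute the direction of lip-1's germline effect, our benchmark needs the same regional and oocyte measurements.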